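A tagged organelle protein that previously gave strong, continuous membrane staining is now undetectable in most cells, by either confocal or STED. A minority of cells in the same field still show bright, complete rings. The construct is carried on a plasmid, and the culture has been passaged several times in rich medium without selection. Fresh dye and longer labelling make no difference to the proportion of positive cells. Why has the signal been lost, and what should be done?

Most of the cells have almost certainly lost the plasmid. Without selection, cells that fail to inherit it keep dividing and often outgrow those that carry it. Bright rings in neighbouring cells show that the dye and microscope work, and fresh dye cannot label a protein that is absent.

Restart from an early frozen stock, or introduce the plasmid again, and maintain selection until imaging. For yeast or bacteria, streak on selective plates and check several colonies. With an auxotrophic marker, use the appropriate defined medium, since rich medium provides no selection. If no stock exists, reselect the present culture to recover the remaining carriers.

To confirm the cause in a microbial culture, plate equal amounts with and without selection. The fraction growing under selection should roughly match the fluorescent fraction. For mammalian cells, sort bright and dark cells and compare them by qPCR for the construct. If dark cells retain the plasmid, suspect silencing or rearrangement, particularly if the protein is burdensome, and start from verified DNA with a weaker or inducible promoter.

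Some variation in brightness will persist even under selection because copy number varies. For quantitative imaging, the lasting fix is to integrate a single copy or tag the native locus, then freeze stocks as soon as the line is verified.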